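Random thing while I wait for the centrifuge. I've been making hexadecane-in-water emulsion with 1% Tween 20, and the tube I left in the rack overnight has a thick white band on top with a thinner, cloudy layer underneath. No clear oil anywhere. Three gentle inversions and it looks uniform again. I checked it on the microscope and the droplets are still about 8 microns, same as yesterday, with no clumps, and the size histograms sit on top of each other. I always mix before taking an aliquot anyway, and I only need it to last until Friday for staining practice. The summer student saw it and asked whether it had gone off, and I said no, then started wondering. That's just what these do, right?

Yes, that's just creaming, and you told the student the right thing. Hexadecane is much less dense than water, so 8 micron droplets rise a few centimetres an hour and pack into a white band overnight, leaving the smallest ones behind as the cloudy layer. The Tween keeps them from merging while they sit there. Easy redispersion, no free oil and matching histograms are just what you'd want to see, and it should comfortably last until Friday.

There are only a few things to keep in mind:

1. Leave it capped at room temperature. Hexadecane freezes at about 18 °C, and crystallising and remelting can make droplets merge, so keep it out of the fridge and any chilled centrifuge.
2. Keep inverting gently, and pipette straight afterwards, because it starts creaming again within minutes.
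3. When you image your stained samples, focus just under the upper glass surface, since that's where the droplets will collect.

If the student wants to know what going off would look like, it's a clear oil layer on top, clumps that won't disperse, or droplets that get bigger from day to day.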